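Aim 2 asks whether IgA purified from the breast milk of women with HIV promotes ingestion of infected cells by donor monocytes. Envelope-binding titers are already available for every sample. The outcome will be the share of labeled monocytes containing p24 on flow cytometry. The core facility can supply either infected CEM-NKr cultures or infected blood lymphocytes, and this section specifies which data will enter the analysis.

The customary first choice would be CEM-NKr, for its reproducibility. However, these cells can yield only background uptake with active antibodies, probably because they are too large for monocytes to engulf. We will therefore base the analysis on the smaller primary CD4+ T cells, accepting preparations that are 10–40% p24-positive. Activity will equal percent p24-positive monocytes with sample IgA minus that with irrelevant IgA. Since findings vary across laboratories, the analyst must check a paired pilot of both targets before interpreting any negative obtained with the line.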